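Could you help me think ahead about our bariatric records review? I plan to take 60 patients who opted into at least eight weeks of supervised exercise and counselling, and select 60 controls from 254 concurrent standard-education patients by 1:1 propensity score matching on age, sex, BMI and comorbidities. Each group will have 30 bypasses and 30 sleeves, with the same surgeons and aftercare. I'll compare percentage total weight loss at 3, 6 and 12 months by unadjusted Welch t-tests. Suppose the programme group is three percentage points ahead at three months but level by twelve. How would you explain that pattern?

If this comparison misled you despite excellent matching, I would look first at the starting weight. Assuming the programme precedes surgery, measuring from enrolment counts preoperative loss as part of the three-month result. Three points is only 3.6 kg in a 120 kg patient, so eight supervised weeks could plausibly supply much of the gap. Balanced baseline BMI would not reveal this.

Volunteers may also be more motivated, which your matching cannot capture and which could contribute a similar amount. Selective dropout seems less likely to explain convergence. If a fifth of controls went missing, they would need to have lost about fifteen points less than the rest to hide a three-point gap.

The likeliest explanation is a head start that surgery overtakes. The programme group loses weight sooner, but its support ends, aftercare is identical, and the operation's much larger effect, roughly 25 to 35% at a year, brings both groups towards a similar plateau. Recalculate from day-of-surgery weight to see whether the lead arose before or after the operation. I would report earlier weight loss associated with participation, with no demonstrated twelve-month advantage, remembering that an uncertainty of roughly three points either way leaves room for a small lasting benefit.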